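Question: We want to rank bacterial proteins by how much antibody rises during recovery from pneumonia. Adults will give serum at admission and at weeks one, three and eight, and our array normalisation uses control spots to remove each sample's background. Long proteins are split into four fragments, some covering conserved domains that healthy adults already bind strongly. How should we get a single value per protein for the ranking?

Best answer: You might expect trouble from background binding shifting during illness, but your control spots already correct for that.

The subtler issue is measuring change in a group where one member starts far ahead. The group's highest value won't budge until that member rises or is overtaken. A conserved domain with little room to rise could therefore hold a brightest-fragment score steady while three other fragments respond, sending a good antigen to the bottom of your list.

Whether that happens in convalescent adults needs checking. Correlate normalised log signals over time for every fragment pair, averaging across pairs and patients, since four timepoints give noisy estimates. Plot the fragments of any strongly bound protein that agrees with itself no better than background proteins do. If the top fragment is flat and the others rise, use the mean of all four log signals, keeping the top one in. That recovers three quarters of a rise shared by the other three. Should the protein still look nearly flat, also report the domain and the remainder separately.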